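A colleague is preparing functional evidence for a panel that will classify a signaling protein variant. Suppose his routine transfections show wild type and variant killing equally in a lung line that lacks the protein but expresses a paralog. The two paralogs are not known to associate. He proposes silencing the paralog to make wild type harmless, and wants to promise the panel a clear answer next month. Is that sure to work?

No. He does need another experiment, because a toxic wild-type control could lead the panel to dismiss a harmful variant. But selective rescue is known for overexpressed JIP3 in HeLa cells, where the silenced paralog, JIP4, associates with it. In his cells, silencing could change nothing, rescue both constructs, or kill cells left with neither protein.

He should test it by giving vector, wild type and variant to cells pretreated with either control or paralog siRNA. Each viability and caspase-3/7 value needs its own siRNA's vector baseline, and blots must confirm silencing and matched construct expression in all conditions. Two lower plasmid doses are also worth trying, although their merit relative to knockdown is unsettled.

If wild type alone is rescued and a second siRNA reproduces this, he should keep the knockdown and submit the result as support for toxic gain of function. If the constructs behave alike or vector cells decline, he needs inducible or endogenous expression first. For now, he should tell the panel that the assay is inconclusive and must not count as benign evidence.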